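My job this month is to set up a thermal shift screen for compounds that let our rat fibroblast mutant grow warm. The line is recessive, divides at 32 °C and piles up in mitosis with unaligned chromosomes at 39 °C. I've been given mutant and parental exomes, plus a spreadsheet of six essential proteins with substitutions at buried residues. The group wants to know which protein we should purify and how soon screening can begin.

A stabilizer needs a protein to bind, and I don't yet know that there is one. These cells might entirely lack something that mitosis requires only at 39 °C. The spreadsheet couldn't show me that, since it omits truncations and any gene that cells can spare at 37 °C.

So I'll go back to the homozygous and hemizygous calls absent from the parent, with stops, frameshifts and splice-site changes included. I'll sort them by connection to kinetochores, chromosome alignment and the spindle, and give nonessential genes a fair hearing. Good matches among the original six stay in, because heat-labile proteins are well established and I can't say how frequent the alternative is.

Then I need rescue by wild-type but not mutant cDNA, and a blot from cells at 32 °C. I'll also make a parental knockout at 32 °C and test it at 32, 37 and 39 °C, with an add-back control. If the causal allele leaves no protein, this screen has no target. I'll tell the group that purification waits on that answer.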